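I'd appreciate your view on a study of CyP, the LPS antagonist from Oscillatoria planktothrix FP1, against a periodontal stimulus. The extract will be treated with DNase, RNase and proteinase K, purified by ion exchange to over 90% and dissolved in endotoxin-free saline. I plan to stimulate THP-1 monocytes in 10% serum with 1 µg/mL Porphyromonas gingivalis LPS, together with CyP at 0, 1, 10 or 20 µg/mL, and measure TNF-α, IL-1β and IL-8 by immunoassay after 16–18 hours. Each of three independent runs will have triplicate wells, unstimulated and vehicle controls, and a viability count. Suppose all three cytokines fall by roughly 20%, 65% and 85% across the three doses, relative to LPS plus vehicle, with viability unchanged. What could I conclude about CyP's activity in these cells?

You could conclude that CyP dose-dependently inhibits P. gingivalis LPS-induced TNF-α, IL-1β and IL-8 release from THP-1 cells, reaching about 85% at 20 µg/mL, with half-maximal inhibition between 1 and 10 µg/mL.

A bacterial extract could carry stimulants of its own, but those would add cytokine as the dose rose, tending to understate inhibition. Suppression through endotoxin tolerance would generally need pre-exposure, whereas you add both together. With this purification and only 15% of the response remaining, contamination would not change the conclusion. Unchanged viability argues against cell loss, the vehicle control accounts for the saline, and the parallel fall in three cytokines fits antagonism early in LPS recognition.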